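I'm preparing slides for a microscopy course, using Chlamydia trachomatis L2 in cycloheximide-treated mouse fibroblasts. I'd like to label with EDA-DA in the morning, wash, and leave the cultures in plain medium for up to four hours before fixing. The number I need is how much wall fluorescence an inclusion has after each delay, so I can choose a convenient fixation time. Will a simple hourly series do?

Yes, it will. Such a series misleads when someone takes steady fluorescence to mean that the same peptidoglycan has stayed in place. These bacteria have reusable label after washing: their signal is erased within an hour by inhibiting the synthesis protein MreB, and it returns after drug removal without additional probe. A claim about stability would need inhibited and untreated chases together.

You are asking how much wall label is there at fixation. Reused label counts toward that just as much as label that never moved, and an inhibitor would disturb the very quantity you need.

Give 4 mM EDA-DA for 2 hours, wash, and fix coverslips immediately and then hourly through four hours. Include an infected coverslip without probe for background. Perform the click reactions together and keep the microscope settings constant. Measure background-subtracted total signal per inclusion, since growth alone reduces average intensity. Plot the totals as net label retained, and pick the most convenient time that gives your class enough signal.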